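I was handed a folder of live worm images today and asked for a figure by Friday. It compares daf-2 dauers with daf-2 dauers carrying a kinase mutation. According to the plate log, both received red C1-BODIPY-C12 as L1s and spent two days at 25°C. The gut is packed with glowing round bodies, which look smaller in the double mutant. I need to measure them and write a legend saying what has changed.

My first instinct is to write "gut granules", because those are the brightest objects when an L4 eats this dye. But the log puts these animals at dauer day 0, when the bright bodies in daf-2 are mostly lipid droplets. I would be reporting a fat storage phenotype as a change in lysosome-related organelles. The bright objects stay in my masks.

What would show that I have this right? I need daf-2; glo-4 animals, which have no gut granules, fed the same dye and photographed at day 0 with the same settings. If they look much like daf-2, granules are a minor contributor. If the bodies are missing, I was probably looking at granules and must size droplets after fixation. An L4 control cannot settle a question about dauers.

I should also confirm that collection times matched, since droplet size peaks near 32 hours, and request Oil Red O staining to see whether the size difference holds.

My provisional legend will read "C1-BODIPY-C12-labelled lipid droplets in live day 0 dauers fed dye from L1".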